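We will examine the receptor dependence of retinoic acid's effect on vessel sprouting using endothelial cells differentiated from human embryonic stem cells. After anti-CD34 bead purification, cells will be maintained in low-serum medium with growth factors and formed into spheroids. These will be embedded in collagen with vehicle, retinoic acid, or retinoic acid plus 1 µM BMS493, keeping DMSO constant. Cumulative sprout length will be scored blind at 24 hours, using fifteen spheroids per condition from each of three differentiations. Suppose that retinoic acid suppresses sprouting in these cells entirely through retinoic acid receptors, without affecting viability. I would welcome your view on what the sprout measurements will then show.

Let's start with what the spheroid assay needs. It was developed with primary endothelial cells, typically from umbilical vein, and relies on cells that cohere, survive in collagen and invade it in response to growth factors. Stem-cell-derived endothelium generally has these properties. CD34 also marks some blood progenitors, so our beads won't give perfect purity, but contaminants would have to supply much of the outgrowth to hide the response. After enrichment and culture with growth factors, that is unlikely, and each differentiation supplies the same mixture to all three arms. Over 24 hours we are mostly measuring migration and elongation, with little time for cell identity to drift.

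Next we should ask whether BMS493 could lengthen sprouts on its own. It is a pan-RAR inverse agonist, so it both competes with retinoic acid and strengthens corepressor binding, potentially pushing target genes below their baseline. For that to cause a large overshoot, basal receptor activity would have to be restraining sprouting substantially already. Low serum supplies little retinoid, so we expect a modest effect at most, unless a supplement adds vitamin A. An unrelated stimulus large enough to mimic rescue is less likely still, and we have already supposed that all the suppression passes through the receptors this drug blocks. A BMS493-only arm would measure any baseline shift, but it isn't needed to make the prediction.

We also need enough antagonist. The retinoic acid dose isn't given, but 1 µM BMS493 is a usual effective concentration against nanomolar to roughly micromolar agonist. A large agonist excess could leave some inhibition.

So we expect vehicle spheroids to sprout well, retinoic acid to reduce cumulative sprout length, and the combination to restore it to around the vehicle level. Rescue may fall slightly short or slightly overshoot, but the combination should clearly exceed retinoic acid alone.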